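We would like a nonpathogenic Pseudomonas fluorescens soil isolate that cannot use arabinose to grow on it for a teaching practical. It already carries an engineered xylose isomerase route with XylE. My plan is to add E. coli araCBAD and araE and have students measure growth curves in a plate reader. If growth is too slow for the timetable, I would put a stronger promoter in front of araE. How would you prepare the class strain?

Build a version without araE before considering a stronger promoter. In Pseudomonas taiwanensis with XylE and the isomerase route, araE causes prolonged, inconsistent lags on arabinose, probably through overproduction of the transporter. Even a single copy with its native promoter does this, and araCBAD alone removes the long lag. Your isolate may or may not share the problem, and laboratories do not all get the same outcome, so check directly.

Integrate araC and araBAD under their native regulation in one line, and add araE with its promoter in a matched line. Grow at least two clones of each on one plate, at the arabinose concentration the class will use, for up to a week. Note when each starts as well as how quickly it then doubles. A glucose run cannot substitute for this.

If both lines struggle, check enzyme activity too. Only if uptake turns out to be limiting would I try more transport, beginning with a few low expression levels that might suffice. Give the students the line without araE if it grows reliably and the transporter adds nothing.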